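A hasty reader of mouse spinal cord spectra sees the "myo-inositol" peak grow and reports a glial reaction. In the lumbar cord, however, that magnetic resonance peak is probably mostly glycine, which appears at nearly the same frequency. Repeating the scan sharpens the number without separating its contributors.

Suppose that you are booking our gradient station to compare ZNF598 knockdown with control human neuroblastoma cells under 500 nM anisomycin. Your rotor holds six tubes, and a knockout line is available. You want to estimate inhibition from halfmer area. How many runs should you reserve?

First settle what you are replicating, because overlapping signals bias every repeat alike. Your halfmer shoulder corresponds to the spectral peak: it is credited to ribosome splitting, but may also hold stalled initiation complexes. Extra runs would give a precise underestimate of inhibition.

Halfmers appear after anisomycin even with ZNF598 deleted. Normalising them to the knockout can mean dividing by almost zero, so we recommend logging them separately. Budget instead for measuring the transfer from polysomes to 60S and 80S, which deletion does suppress.

Start with three runs, one per biological replicate, each holding control, knockdown and knockout, with and without anisomycin. Calculate the drug-induced change in each of the three fractions, and scale it between control and knockout. Book further runs if that separation is not clearly above replicate noise.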